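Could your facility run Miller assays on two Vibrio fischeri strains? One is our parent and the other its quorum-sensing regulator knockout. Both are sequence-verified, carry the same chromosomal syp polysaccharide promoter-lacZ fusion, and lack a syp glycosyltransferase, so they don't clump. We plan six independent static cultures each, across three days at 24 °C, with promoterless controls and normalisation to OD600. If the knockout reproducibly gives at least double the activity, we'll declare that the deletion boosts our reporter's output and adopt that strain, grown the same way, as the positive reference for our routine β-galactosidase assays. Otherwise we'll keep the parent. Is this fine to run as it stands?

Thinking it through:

What could double the Miller units without any increase in reporter output? Endogenous hydrolysis of ONPG, or pigment absorbing at 420 nm, might differ between the strains, but the promoterless controls would expose that background. Bioluminescence is far too weak to matter in an ordinary absorbance reading of lysed cells.

The denominator deserves a thought, because quorum-sensing mutants can differ in biofilm formation, and aggregates in static culture would distort OD600. Here both strains lack a syp glycosyltransferase and don't clump, which largely removes that route. Modest differences in cell size or scattering seem unlikely to manufacture a reproducible twofold change.

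Could a real effect stay hidden? The syp promoter may be only weakly active under these conditions, and a regulator's influence can depend on medium, oxygen and cell density. That would matter if a negative result were taken to mean that the regulator has no role. But the only consequence here is keeping the parent, which is sensible if the knockout offers no advantage under the conditions actually used.

Similarly, an increase could be indirect, arising through growth or physiology, or could be peculiar to this glycosyltransferase background. Yet the claim is merely that the deletion raises this reporter's output, and the reference strain will be grown the same way, so an indirect increase serves equally well. The shared chromosomal fusion avoids plasmid copy number differences, the strains are sequence-verified, and six independent cultures each over three days should distinguish a doubling from ordinary assay scatter.

I'm fairly confident that the design supports the decision being asked of it. Yes, it is fine to run as it stands.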